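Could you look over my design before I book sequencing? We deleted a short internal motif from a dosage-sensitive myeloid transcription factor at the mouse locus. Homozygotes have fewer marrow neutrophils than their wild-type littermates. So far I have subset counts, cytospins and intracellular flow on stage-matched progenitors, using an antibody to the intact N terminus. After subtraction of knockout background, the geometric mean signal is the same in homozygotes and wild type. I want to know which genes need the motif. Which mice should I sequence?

Most people would start with homozygotes against wild-type littermates, and that is the right comparison for your line.

It becomes misleading when a deletion raises the factor's abundance, perhaps by disrupting repression of its own gene. Two or three times as much weakened protein can conceal part of a defect, and deletion-over-null mice are then needed to bring the dose closer to normal. Your staining has already settled this. You used a retained epitope in matched cells and found equal signals, so (mutant − null)/(wild type − null) is one. There is no surplus to correct, and removing a copy could introduce a shortage.

Intercross your heterozygotes and collect several homozygous and wild-type mice, matched for age and sex. Sort the same progenitor stage that you stained, using markers the factor does not control. Prepare one library per animal, spread both genotypes across batches, and run your usual differential expression analysis. You can interpret the differences as direct or indirect consequences of losing the motif at normal protein dosage.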